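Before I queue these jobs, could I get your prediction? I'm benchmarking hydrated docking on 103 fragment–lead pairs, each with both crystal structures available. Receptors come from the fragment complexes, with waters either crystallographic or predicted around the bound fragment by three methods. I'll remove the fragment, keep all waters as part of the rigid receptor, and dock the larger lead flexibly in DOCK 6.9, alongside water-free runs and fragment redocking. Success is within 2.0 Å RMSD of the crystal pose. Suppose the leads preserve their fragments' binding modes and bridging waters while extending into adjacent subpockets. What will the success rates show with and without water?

Let's draw the pocket with the fragment surrounded by its waters. Some bridge it to the protein, while others fill the adjacent subpockets. When we delete the fragment and freeze every water, we leave a roughly fragment-shaped hole. The question is whether the lead runs out of room.

Suppose, roughly, that growth adds 10–15 heavy atoms at 17 ų each, or about 170–250 ų. A water occupies about 30 ų, so the extension needs the space of six to eight waters. Only some will be modelled, but one in the wrong place is enough. A ligand carbon needs to sit about 3.3–3.5 Å from a water oxygen, and the true lead pose may put it within 1–2 Å. In solution that water leaves. In our rigid receptor it cannot, so DOCK prunes the pose during growth or gives it a large repulsive score.

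Against that, we have the benefit of the conserved bridging waters. A few favourable hydrogen bonds cannot offset a severe overlap, and ligand flexibility merely lets the extension go somewhere wrong. If half the atoms move by 4 Å, the RMSD is about 2.8 Å even with a perfectly placed core. Leads escape when they grow into regions with no modelled water, but adjacent subpockets are just where ordered or predicted waters are likely to sit.

We should expect water to improve fragment redocking but reduce lead success below the water-free rate, probably substantially. The methods that fill the growth region most completely should do worst for leads, even if their water positions are accurate. Dry lead docking will still be imperfect because the protein retains its fragment-bound shape. Before queuing, we should superimpose the crystal leads and count waters within roughly 2.5 Å of their heavy atoms, then add a condition that retains only bridging waters or allows displacement. We should choose those waters from the fragment complex alone, so that the known lead pose does not leak into the benchmark.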